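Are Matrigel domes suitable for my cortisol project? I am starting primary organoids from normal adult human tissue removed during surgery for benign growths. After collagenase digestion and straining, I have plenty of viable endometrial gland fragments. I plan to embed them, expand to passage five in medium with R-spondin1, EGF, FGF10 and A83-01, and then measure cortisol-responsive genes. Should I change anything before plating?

Go ahead with the domes. Embedding is a concern when the cells come from adult human adrenal cortex. Those cells have little proliferative reserve and make organoids by clustering, which a gel probably impedes. They tend to adhere in Matrigel and mostly disappear at passaging, so they are kept floating and used by passage three.

Your fragments are endometrial glands. They contain epithelial progenitors that can build organoids by dividing in place, and they expand well in matrix. Treating them with cortisol later does not change that.

Pellet the fragments, resuspend them in ice-cold Matrigel and dispense drops of about 20 µL. Allow 15 to 30 minutes at 37°C for setting, then overlay with complete endometrial medium, making sure it includes Noggin alongside the factors you listed. Feed every two or three days. Hollow spheres should emerge within the first week. Break them up by pipetting and re-embed roughly every seven to ten days. Passage five is a routine target, and you should include vehicle controls from the same donor and passage.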